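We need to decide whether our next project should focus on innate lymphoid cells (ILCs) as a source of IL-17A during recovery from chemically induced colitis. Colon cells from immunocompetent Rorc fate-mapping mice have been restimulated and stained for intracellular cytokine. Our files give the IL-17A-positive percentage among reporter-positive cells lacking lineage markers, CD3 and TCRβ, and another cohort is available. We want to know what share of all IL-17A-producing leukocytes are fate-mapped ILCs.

Exclude CD5-positive cells, using a dedicated channel in the next cohort, before assigning any IL-17A to ILCs. The reason follows from how the gate fills.

The reporter labels αβ T cells as well as ILCs. T cells are far more numerous, and activation can lower their surface CD3 and receptor together while CD5 remains high. A slight leak can therefore supply roughly 40–80% of the supposed ILCs.

Suppose the gate holds N cells, of which a fraction f are T cells. Let p be the proportion of ILCs making IL-17A, and let q be that proportion among the intruders. The gate then contains N(1 − f)p + Nfq producers. If the sample has M producing leukocytes altogether, the true ILC share is N(1 − f)p/M, and the uncorrected gate adds Nfq/M. Multiplying the apparent share by (1 − f) works only if p equals q. Activated T cells can make IL-17A at a quite different rate, so p must be measured directly.

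1. Stain CD5 alongside CD3 and TCRβ, and use a fixation protocol that preserves the reporter signal.
2. Count live, single, CD45-positive, IL-17A-positive cells to obtain M.
3. From all live, single, CD45-positive cells, select reporter-positive events lacking lineage markers, CD3 and TCRβ to obtain N.
4. Set the CD5 boundary with a fluorescence-minus-one control and T cells from the same stimulated sample. Record f for each animal.
5. Count IL-17A-positive cells in the CD5-negative portion and divide by M. Base the project decision on this share, and show the CD5 plots.

The existing files cannot separate the two terms, and a borrowed f will not rescue them. Evidence for the size of the contamination is sparse and may not carry over to colitis. Verify the split by sorting both fractions from unfixed cells and comparing Trac and Trdc transcripts with αβ T, γδ T and non-T controls. Add RORγt staining before calling the remaining producers current ILC3s.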